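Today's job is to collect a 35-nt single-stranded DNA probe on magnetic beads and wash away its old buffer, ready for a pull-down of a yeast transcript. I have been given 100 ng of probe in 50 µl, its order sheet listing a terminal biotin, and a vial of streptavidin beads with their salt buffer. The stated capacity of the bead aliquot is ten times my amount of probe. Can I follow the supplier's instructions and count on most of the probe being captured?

The probe carries biotin, and these beads are coated with streptavidin. A length of 35 nt would worry me if I were driving DNA onto SPRI beads with PEG and around 40% isopropanol, because most strands that short stay dissolved. Here capture depends on the tag, so the short length is no obstacle, and I have ample capacity.

I will follow the standard instructions: equilibrate the beads in their salt buffer, incubate them with the probe while mixing, collect them on the magnet and wash. I can expect most of the probe to bind.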